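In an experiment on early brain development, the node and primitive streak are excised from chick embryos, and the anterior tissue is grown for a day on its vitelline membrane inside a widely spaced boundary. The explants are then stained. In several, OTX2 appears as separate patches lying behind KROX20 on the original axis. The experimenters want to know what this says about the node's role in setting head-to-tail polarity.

**1. How do such patterns arise?**

The excision leaves a slot that divides the neural plate. Given room, the halves fold separately, advance, collide and protrude backwards into it, carrying OTX2 tissue behind KROX20. Movement explains the reversal, so it cannot show that the node sets polarity.

**2. How should the experiment be repeated?**

Clear away yolk and saline, then bring the cut edges into contact with an eyelash knife. Using a soldering iron at about 250°C, burn spots in the membrane closely around the entire explant to stop it spreading. Recheck contact, record orientation and incubate for about 24 hours. Use both measures, since they were only tested together. The evidence is qualitative, so pilot the burn distance and film some explants.

**3. What would normal order then mean?**

In explants negative for CHORDIN, which reveals residual or regenerated node, it would mean that coarse patterning can proceed without the node after excision. Compare stage-matched explants that keep their node, and check that tightly confined intact embryos pattern normally.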